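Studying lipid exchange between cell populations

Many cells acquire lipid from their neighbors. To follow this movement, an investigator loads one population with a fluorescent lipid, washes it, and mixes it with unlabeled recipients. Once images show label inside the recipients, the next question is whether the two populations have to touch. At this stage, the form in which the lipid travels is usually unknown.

Two assays should be run together at matched donor-to-recipient ratios: separation by a 0.4 µm insert and transfer of unfiltered conditioned medium. An insert alone can falsely suggest contact dependence, since its pores admit small carriers but may exclude larger microvesicles and budded droplets.

Prepare the medium by incubating labeled, washed donors without dye for about 24 hours. Centrifuge at 300 × g for five minutes, retain any buoyant lipid, and verify that donors are absent. Preserving large particles is essential, so omit sterile filtration, faster centrifugation, and freezing. Use about 500 µL per well in a 24-well plate, include a final-wash control, and assess internalization at 6 and 24 hours.

Signal in both assays shows that contact is unnecessary and that some carriers are small. Signal from medium alone also excludes a contact requirement and makes large carriers plausible. Two negative assays call for comparison with direct co-culture. A controlled positive insert result remains valid.

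The role of size is inferred from limited observations. Test it by comparing filtered and unfiltered portions of one batch and imaging isolated particles.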